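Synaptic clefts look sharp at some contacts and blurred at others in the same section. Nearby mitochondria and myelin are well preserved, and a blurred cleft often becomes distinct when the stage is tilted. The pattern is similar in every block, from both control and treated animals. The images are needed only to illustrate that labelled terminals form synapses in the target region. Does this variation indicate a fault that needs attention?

No, this is normal and needs no change to your preparation. The cleft is only about 20 nm wide, while a typical section is 60 to 70 nm thick. When the membranes run parallel to the beam, you see two crisp lines with a gap between them. When they lie obliquely, they overlap in projection and blur. Synapses face in all directions, so every section contains both kinds.

Your tilting result confirms this, because tilting cannot restore a damaged membrane. The well preserved mitochondria and myelin, and the consistency across groups, agree. Clefts that stay blurred are probably too oblique for the stage's range or need tilting about another axis.

For the figure, I would do the following.

1. Choose labelled terminals that show clustered vesicles, parallel membranes with a distinct cleft, and a postsynaptic specialisation. Expect only a thin density at symmetric synapses.
2. Favour profiles where the label is unmistakable but leaves the active zone visible, since heavy labelling can hide the vesicles.
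3. If a good example is blurred, set eucentric height and tilt in 10 degree steps in both directions, up to about 30 to 45 degrees if the holder allows. This works best with the cleft running along the tilt axis, so rotate the grid if necessary.
4. If it still will not sharpen, try the adjacent section or move to another terminal. Finding label in the same profile on a second section also strengthens the identification.
5. Take an overview showing the postsynaptic target, then a closer image with a field about 1 to 2 µm across. Collect examples from several animals, and mention any tilt in the legend.

Selecting the clearest contacts is entirely appropriate for showing that these terminals form synapses. Orientation would only need accounting for if you later counted synapses or measured cleft widths, so you can go ahead with the grids you have.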